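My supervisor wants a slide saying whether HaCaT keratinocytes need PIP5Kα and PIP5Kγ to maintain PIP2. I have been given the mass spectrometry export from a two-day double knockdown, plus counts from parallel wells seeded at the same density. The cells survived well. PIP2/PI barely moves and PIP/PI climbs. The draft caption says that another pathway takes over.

That caption assumes steady PI. This knockdown can deplete PI in surviving cells, disguising lost PIP2 and making PIP seem to accumulate. Whether it does so here needs testing. I will compare PI over its internal standard between matched wells, using the counts to assess input. If the confidence interval allows a drop that changes my interpretation, I will recalculate standard-corrected lipids per cell. Those values may be too scattered, in which case my slide will say "undetermined" and propose a half-hour pan-PIP5K inhibitor titration with PI measured again.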